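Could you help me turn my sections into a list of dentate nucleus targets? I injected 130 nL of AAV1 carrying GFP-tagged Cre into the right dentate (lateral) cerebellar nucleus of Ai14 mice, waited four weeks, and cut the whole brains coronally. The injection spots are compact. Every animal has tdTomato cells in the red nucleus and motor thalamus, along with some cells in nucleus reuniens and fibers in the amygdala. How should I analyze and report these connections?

Hold back reuniens and the amygdala until you have checked the parabrachial nucleus, which projects to both. It surrounds the superior cerebellar peduncle, and virus can reach it from a compact dentate injection, probably by flowing along that tract. A trace of Cre fully activates tdTomato, so parabrachial targets look like cerebellar ones. The same leak can occur in every mouse.

1. Follow the peduncle rostrally and examine the whole right parabrachial nucleus, including its external lateral part. Examine the adjacent cerebellar, vestibular, and cochlear nuclei too.

2. Image GFP in the injection core, parabrachial nucleus, and ventrolateral thalamus at identical settings. This comparison matters most, because parabrachial neurons can also turn red through real cerebellar input. As a rough guide, weak nuclear GFP like that in the thalamus fits transsynaptic transfer, while core-like brightness suggests direct infection.

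3. Score the warning signs in each mouse. These are reuniens cells, dense fibers in the right central and basomedial amygdala, and possibly suprachiasmatic cells.

4. Exclude mice with substantial parabrachial infection or robust labeling of its outputs. Record trace infection in the rest, and see whether each unexpected target varies with it.

5. Check your list against conventional tracing. The left red nucleus, superior colliculus, zona incerta, and motor and intralaminar thalamus should dominate. Report parabrachial targets without established dentate input as unresolved until independently confirmed, for example by retrograde tracing.

6. Treat stray cells separately. Cortical or striatal somata may reflect passage across two synapses, and area postrema cells may reflect virus in the blood.

7. In future surgeries, inject less and aim dorsally, away from the peduncle, accepting that you may miss real targets.

The evidence for this leak is limited and qualitative, with no validated safe volume or exclusion cutoff, so state your criteria. Finding leakage would leave your established targets largely unaffected and would not disprove the others.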